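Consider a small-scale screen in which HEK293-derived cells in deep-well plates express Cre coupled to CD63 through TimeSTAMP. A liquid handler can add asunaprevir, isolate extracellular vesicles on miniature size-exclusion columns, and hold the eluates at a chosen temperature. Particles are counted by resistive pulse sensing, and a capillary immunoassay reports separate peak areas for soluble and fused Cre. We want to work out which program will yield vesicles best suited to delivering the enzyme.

Leave asunaprevir out from transfection through isolation. The reason follows from how the two peaks arise.

Let L be total Cre per particle and f the fraction cleaved at isolation. If a later incubation cuts a fraction q of the remaining fusion, then free Cre per particle is

F = L × [f + (1 − f) × q].

Adding inhibitor protects loading but drives f almost to zero, leaving F ≈ L × q. That strategy depends entirely on cleavage after isolation. Yet q is approximately zero, even over days at 22 or 37 °C. Trapped drug is only a possible explanation, since drug-free vesicles also stop cleaving.

Thus F ≈ L × f. Without inhibitor, both terms are appreciable, apparently because cutting is slow enough for some fusion to be sorted first. The procedure follows.

1. Harvest drug-free wells at about 48 hours. Reserve a 3 µM well as the uncleaved reference. Low doses and pulses are untested and must outperform no drug to be adopted.
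2. To raise F, try a Synechocystis DnaB mini-intein with C1A, which blocks N-terminal cleavage, and S155D, which improves the free-to-fused ratio.
3. Use or freeze eluates immediately, because neither linker benefits from a hold. Remake poor batches under different conditions.
4. Assay lysates and equal particle numbers, including unanchored Cre. Compute f = free/(free + fusion), but select on F.
5. Test q by comparing 0 and 24 hours at 37 °C. Establish luminal location by protease protection with and without detergent.
6. Assess delivery separately in reporter cells at 48 hours. Titrate chloroquine around 50 µM for endosomal escape, watch viability, and include fusogen-bearing Cre vesicles as a positive control.

The evidence covers one anchor and cargo and supports rankings rather than exact percentages. Functional delivery is established only for the intein, and faster proteases or other inhibitors could change the balance.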